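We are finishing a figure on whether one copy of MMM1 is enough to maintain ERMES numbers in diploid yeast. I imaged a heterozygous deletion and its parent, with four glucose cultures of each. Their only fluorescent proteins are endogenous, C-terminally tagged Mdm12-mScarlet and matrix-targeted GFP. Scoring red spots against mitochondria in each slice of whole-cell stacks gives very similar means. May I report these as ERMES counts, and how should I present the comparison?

A hasty answer might see MMM1 in the genotype and discount some of your spots as strays, which would bias sound counts downward. That concern belongs to experiments that visualize Mmm1 through a C-terminal tag. In those strains, something like a quarter of cells have foci separate from mitochondria and without detectable partner subunits, even when the averages seem normal.

You changed the copy number of MMM1 but left its protein untagged. Your signal comes from Mdm12, and you have already located each spot against a mitochondrial marker. Go ahead and report ERMES foci per cell, with no correction or replacement reporter.

Plot the individual cells and overlay the four culture means for each genotype. Use those means to estimate the difference between strains and its 95% confidence interval. If the interval excludes a reduction large enough to matter biologically, you can conclude that one copy maintains focus number in glucose. Keep the claim specific to ERMES, since these images neither measure lipid transfer nor reveal contacts formed by other tethers.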